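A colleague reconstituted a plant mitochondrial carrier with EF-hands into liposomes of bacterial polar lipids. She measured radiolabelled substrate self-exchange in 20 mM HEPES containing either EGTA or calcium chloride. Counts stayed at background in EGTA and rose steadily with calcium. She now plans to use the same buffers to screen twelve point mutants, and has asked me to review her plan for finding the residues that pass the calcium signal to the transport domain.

The screen assumes a calcium signal that she has not yet demonstrated. Anionic headgroups need counter-charges, and removing divalent cations at low salt can abolish uptake, apparently by destabilising the vesicles. Calcium then rescues even an unregulated carrier, so every working mutant could appear to signal normally.

She should first reconstitute the wild type with 5 mM EGTA and about 3 mM MgCl₂, keeping magnesium in the column and wash buffers. She should then compare 5 mM EGTA with and without 6 mM CaCl₂, readjusting to pH 7.4 and holding free magnesium near 1.5 mM in both. That takes roughly 2 mM total MgCl₂ without calcium and 1.5 mM with it.

The transport domain alone belongs in both conditions, as does a folded mutant with alanines replacing the calcium-coordinating residues. Initial rates should be expressed per mole of incorporated protein. The screen is worthwhile only if the wild type responds and both controls do not.

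The membrane explanation is inferred from work on one carrier, and a leakage assay would test it in her vesicles.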